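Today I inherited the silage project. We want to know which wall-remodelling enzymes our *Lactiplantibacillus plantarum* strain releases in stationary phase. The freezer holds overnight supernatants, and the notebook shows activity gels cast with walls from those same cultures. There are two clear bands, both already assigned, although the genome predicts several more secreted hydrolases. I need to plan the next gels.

These gels may show only enzymes strong enough to dissolve normal walls. My priority is therefore a less cross-linked derivative of our strain, perhaps a class A penicillin-binding protein mutant, checked for increased muropeptide monomers. An unrelated strain could be a worse substrate.

I will harvest it in exponential phase, autoclave it and cast it with and without acid stripping, since polymer removal helps some enzymes and silences others. The approach rests on one enterococcal example, so matching parental gels will tell me whether it helps here.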